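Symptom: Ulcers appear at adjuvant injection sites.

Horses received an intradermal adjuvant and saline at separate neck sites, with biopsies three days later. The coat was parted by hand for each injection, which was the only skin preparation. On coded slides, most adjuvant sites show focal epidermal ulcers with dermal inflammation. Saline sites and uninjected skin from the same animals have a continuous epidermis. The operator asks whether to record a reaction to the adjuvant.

Assessment: Background ulcers are a concern when horse skin has been shaved and scrubbed in the days before biopsy. That injury can persist unseen and affects control sites too. Here the hair was merely parted, so there was no such preparation to cause it. The intact saline sites also argue against injury from the injection procedure.

Action: Use the ordinary comparison of treated and saline sites within each horse. Record the ulceration as a local reaction to the adjuvant, and grade its extent and severity. No repeat with different preparation is needed.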